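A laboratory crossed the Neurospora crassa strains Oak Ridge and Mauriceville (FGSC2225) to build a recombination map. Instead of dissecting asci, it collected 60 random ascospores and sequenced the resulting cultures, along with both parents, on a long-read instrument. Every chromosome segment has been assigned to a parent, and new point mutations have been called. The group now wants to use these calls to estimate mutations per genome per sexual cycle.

Start from where the mutations originate. Most come from repeat-induced point mutation (RIP), which acts before the parental nuclei fuse. The two genomes therefore have their own rates, a and b. A random spore inherits about half of each, so its expected count is (a + b)/2.

That mean represents proficient strains only if both parents perform RIP. Mauriceville carries a mutant rid gene, is largely deficient, and is not rescued by its partner. With b at a handful and a above a hundred, the mean collapses to roughly a/2.

To recover a and b, assign each mutation to the parent of its segment. Treat duplicates, their 400 bp flanks and the remainder as separate classes. For each parent and class, let M be the count, d the fraction of simulated mutations recovered, and F the inherited fraction of that class summed over spores. Since the expected M is rate × d × F:

Parental rate = sum over classes of M/(d × F).

Confirm each parent's competence by looking for clustered C-to-T or G-to-A changes in duplicates. Report Oak Ridge as the proficient rate and Mauriceville separately, since its deficiency may be partial.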